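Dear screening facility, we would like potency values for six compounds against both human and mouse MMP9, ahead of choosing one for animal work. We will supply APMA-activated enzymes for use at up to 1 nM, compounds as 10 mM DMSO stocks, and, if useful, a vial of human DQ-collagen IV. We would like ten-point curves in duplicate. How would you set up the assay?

Thank you for the details. Before fixing a format, we need to account for the change of species between your two sets of curves. An assay that suits one animal's enzyme isn't thereby validated for another's. Potency is calculated from the gap between uninhibited wells and blanks, so if the second enzyme ignores the substrate, the calculation divides noise by noise.

That is the risk with your vial. Human MMP9 at 1 nM digests human collagen IV well enough for reproducible titrations, but mouse MMP9 reportedly produces no detectable signal, even when it is active on other substrates. The finding is sparsely documented and has no established explanation. If it holds for your reagents, you would get six sensible human curves and six meaningless mouse ones, and might drop a good compound.

Since we can't count on that collagen for both enzymes, we propose running everything on 20 µM of a sensitive quenched peptide that both cleave. We will start near 0.06 nM human and 0.15 nM mouse enzyme, with DMSO matched across wells. A short dilution series will come first, to check that rates track enzyme concentration and stand clearly above the no-enzyme blank. Only then will we add compounds, normalising each curve to its own enzyme's blank-subtracted, uninhibited rate. Please keep the collagen for follow-up with the human enzyme.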